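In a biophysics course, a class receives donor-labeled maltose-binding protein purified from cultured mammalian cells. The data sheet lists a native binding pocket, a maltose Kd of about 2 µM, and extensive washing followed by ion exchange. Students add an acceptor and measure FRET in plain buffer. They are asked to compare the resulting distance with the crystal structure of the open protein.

Question 1. A native pocket and a mammalian host appear together here. Why does that matter?

Such protein may arrive closed, apparently holding a cellular ligand. The buffer reading would then describe the wrong structure.

Question 2. Wouldn't purification remove a micromolar binder?

That affinity belongs to maltose. Another ligand can outlast washing and ion exchange. Evidence is limited, so check whether added maltose changes FRET.

Question 3. What provides both states?

Use the weaker-binding W340A mutant in buffer and in 10 mM maltose, about 35 times its Kd. Verify a saturable change of roughly the expected size before calling it open.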